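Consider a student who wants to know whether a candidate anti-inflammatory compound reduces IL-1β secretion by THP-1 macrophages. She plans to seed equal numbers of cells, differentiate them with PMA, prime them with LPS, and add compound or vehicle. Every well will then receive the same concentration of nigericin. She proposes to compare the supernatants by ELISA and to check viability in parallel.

These readings arise when nigericin drives potassium efflux, activating the inflammasome and releasing IL-1β. Bacterial stimuli add a complication, because equal doses can be ingested unequally. THP-1 cells engulf a particular streptococcal mutant more than its parent, and opsonization boosts its uptake while lessening its cytokine shortfall. Infections therefore require load and release measurements with and without opsonization, and any appeal to uptake needs matched loads or a verified block in both strains.

Nigericin is a small molecule that needs no engulfing. The student should compare compound with vehicle at equal nigericin doses, as proposed.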